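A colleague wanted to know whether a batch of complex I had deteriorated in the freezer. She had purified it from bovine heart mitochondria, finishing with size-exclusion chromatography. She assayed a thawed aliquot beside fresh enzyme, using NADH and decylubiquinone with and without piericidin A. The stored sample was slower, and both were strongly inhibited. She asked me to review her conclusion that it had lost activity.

Her conclusion is reasonable. NADH rates mislead when the source organism has the alternative dehydrogenase NDH2, as Yarrowia does, because that enzyme can co-purify and add piericidin-insensitive turnover. Such preparations call for deamino-NADH. Her enzyme came from cattle, however, and mammals lack NDH2, so ordinary NADH is the right donor and nothing needs repeating with another. She should convert the linear slopes to rates per milligram, show the inhibited controls alongside them, and report the stored sample's activity relative to the fresh one.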